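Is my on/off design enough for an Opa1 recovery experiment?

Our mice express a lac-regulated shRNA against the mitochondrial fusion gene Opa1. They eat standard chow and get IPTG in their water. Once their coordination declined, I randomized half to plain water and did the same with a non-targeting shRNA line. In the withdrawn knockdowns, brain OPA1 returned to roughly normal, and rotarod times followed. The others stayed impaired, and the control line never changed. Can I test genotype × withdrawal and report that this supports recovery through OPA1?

Yes. That reading becomes doubtful when the inducer is doxycycline, which inhibits mitochondrial translation and may selectively hurt deficient animals. Stopping it then removes a stressor as well as the knockdown, so you would need an shRNA-resistant transgene at near-normal levels under continued drug. Reports of that sensitivity vary, and doxycycline users should check it in an independently deficient model.

Your mice received IPTG, which is not a mitochondrial translation inhibitor. Fit the interaction as planned, allowing for repeated measurements on each mouse, and present it beside the protein time course.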